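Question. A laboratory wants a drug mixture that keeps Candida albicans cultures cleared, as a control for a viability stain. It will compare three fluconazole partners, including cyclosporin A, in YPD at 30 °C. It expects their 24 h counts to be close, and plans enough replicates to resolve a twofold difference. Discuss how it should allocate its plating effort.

Model answer. The plan measures an initial response precisely in order to choose a lasting one. Yet organisms can become less affected as a challenge continues, and replication cannot correct that bias. Uncoordinated mice with practice on a rotating rod can match normal mice, possibly by compensating, so first and later tests can give different comparisons however many animals are used.

Here the 24 h count is the first test. Its narrow winner might later fill the supposedly cleared control with live cells. Fluconazole plus cyclosporin A can regrow by 72 h, for unknown reasons, whereas brefeldin A, a similar partner on the first day, holds counts at the detection limit.

The laboratory should therefore spend its plates on later samples before extra replicates. It should follow perhaps three independent cultures per mixture at 0, 24, 48 and 72 h, plating washed cells undiluted and serially diluted. It should choose by net kill at 72 h, and base any further replication on the variation at that time.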